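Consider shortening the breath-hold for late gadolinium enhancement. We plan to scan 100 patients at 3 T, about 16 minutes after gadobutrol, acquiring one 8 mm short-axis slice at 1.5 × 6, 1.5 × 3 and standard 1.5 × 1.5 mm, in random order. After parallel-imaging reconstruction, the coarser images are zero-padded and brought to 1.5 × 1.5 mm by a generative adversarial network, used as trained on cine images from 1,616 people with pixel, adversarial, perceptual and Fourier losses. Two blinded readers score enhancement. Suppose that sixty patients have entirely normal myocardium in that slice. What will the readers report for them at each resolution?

We expect the readers to report no enhancement in all or nearly all sixty patients at each of the three resolutions. Any equivocal calls should be few, and most likely at 1.5 × 6 mm, where the border between blood and muscle is least well defined.

We might wonder whether an adversarial network trained on cine images could invent scar. To do so, it would have to place a bright patch, large and coherent enough to convince a reader, inside uniformly dark, nulled myocardium. However, the coarse scans still measure the centre of k-space, which sets regional brightness and contrast, so the input already shows a dark wall. The network mainly supplies edge detail, its pixel and Fourier losses penalise departures from the true image, and cine training gives it little reason to add scar-like patterns. Sixteen minutes after gadobutrol is also a suitable time for nulling normal muscle. We should therefore see the same dark ring around a brighter blood pool in all three images, with somewhat softer borders in the fastest acquisition.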